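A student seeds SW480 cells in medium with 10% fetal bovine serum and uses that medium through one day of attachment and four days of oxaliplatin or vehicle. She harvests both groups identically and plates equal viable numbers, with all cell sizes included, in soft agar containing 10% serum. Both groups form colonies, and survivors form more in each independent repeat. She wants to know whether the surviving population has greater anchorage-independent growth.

Soft agar counts can reflect the serum that cells received in the days before harvest, as well as what the gel supplies.

**Question 1. When could that make a treatment comparison misleading?**

It could mislead when treatment takes place in reduced serum. Untreated cells may then form few colonies even in full-serum agar, so a drug that merely preserves their ability appears to create it. Evidence for this is narrow, but adding untreated cells precultured in full serum checks for it.

**Question 2. Does this student need another control group?**

She does not. Both groups were in 10% serum from seeding to harvest, so her vehicle group is already both the serum-matched control and the full-serum control. There was no low-serum period to depress its growth.

**Question 3. How should she analyze and describe the result?**

She should divide colonies by viable cells plated, average the replicate wells, and subtract vehicle efficiency from survivor efficiency for each independent repeat. She then reports the mean difference with its confidence interval. A clear positive difference supports greater anchorage-independent growth among oxaliplatin survivors.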